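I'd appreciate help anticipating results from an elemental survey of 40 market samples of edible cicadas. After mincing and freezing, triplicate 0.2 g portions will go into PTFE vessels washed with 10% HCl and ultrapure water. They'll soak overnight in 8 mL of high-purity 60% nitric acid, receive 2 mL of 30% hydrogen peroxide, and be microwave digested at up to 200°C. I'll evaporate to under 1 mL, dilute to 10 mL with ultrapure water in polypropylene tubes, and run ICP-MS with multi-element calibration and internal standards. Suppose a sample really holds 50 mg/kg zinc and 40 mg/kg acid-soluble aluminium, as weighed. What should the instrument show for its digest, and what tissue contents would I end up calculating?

ICP-MS measures the concentration in the final solution, so what matters is how much metal ends up in your 10 mL. Nitric acid and peroxide at 200°C destroy the tissue and release the zinc and acid-soluble aluminium, and neither is lost on evaporation. A 0.2 g portion supplies 10 μg of zinc and 8 μg of aluminium.

Both are common laboratory contaminants, but background would have to contribute micrograms per vessel to rival those amounts. With high-purity acid and acid-washed PTFE, blanks should be roughly a few to a few tens of μg/L, or a few percent of your signal at most. Routine digestion blank subtraction covers that.

Expect about **1,000 μg/L zinc and 800 μg/L aluminium** in the digest, or proportionally less if you dilute further to suit your calibration range. Multiplying by 0.010 L and dividing by 0.2 g returns about **50 mg/kg zinc and 40 mg/kg aluminium**, on the same as-weighed basis, with ordinary scatter among the triplicates.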